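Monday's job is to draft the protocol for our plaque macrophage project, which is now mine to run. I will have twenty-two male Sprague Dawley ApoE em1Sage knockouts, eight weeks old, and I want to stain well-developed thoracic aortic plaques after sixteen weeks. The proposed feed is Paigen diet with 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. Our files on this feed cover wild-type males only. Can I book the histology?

Our files describe the wrong genotype. Wild-type males have ApoE to clear blood lipids and last four months on this feed, whereas young males of my knockout line die suddenly within two weeks or so. I could be left with nothing to stain. The picture changes from one lab to another, so I need evidence from our own knockouts.

Could I use ordinary chow? That would prevent these deaths, but at six months old the rats would have mild root lesions and no obvious plaque where I want to cut.

So I will request four knockouts for the Paigen feed and four matched ones for chow, and follow them for no less than four weeks. I'll get humane endpoints approved and assess breathing and activity twice a day, remembering that a lively rat can still die overnight.

One death or distressed animal ends that feeding. I would euthanize any at endpoints, necropsy promptly and pilot the 15% fat version next. I will book histology once a diet passes, keeping chow controls and monitoring in the full study.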